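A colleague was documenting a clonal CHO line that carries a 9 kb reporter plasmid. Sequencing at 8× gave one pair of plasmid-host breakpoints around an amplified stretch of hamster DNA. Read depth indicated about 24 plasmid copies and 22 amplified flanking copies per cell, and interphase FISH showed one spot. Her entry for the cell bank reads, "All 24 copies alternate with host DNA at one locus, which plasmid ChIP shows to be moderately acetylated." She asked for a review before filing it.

Data like these arise when an insert is amplified together with neighboring DNA, so that its junctions multiply and are easily sequenced. A plasmid-only, head-to-tail array has just two host junctions however long it grows, and 8× coverage can miss both. FISH can merge it with a neighbor, and depth estimates are loose enough to hide it. The entry therefore needs the copies divided between arrangements first, chiefly through steps 2 and 3.

1. Calculate total copies as ploidy × plasmid depth / baseline host depth. Do likewise for the flank, subtracting unamplified alleles.
2. Probe Southern blots for plasmid. Use a noncutting enzyme to detect free circles and, separately, a single cutter. The latter gives 9 kb bands from circles or head-to-tail repeats, and predictable junction bands from alternating repeats. The junction bands' share of the signal, f, approximates the alternating fraction.
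3. Perform fiber-FISH on combed, counterstained DNA, with plasmid and flank in different colors. Classify every plasmid-positive fiber, aiming for about a hundred and including those without flank.
4. Count signals along alternating arrays. Convert continuous tracts to kilobases with your calibration, typically 2 kb/µm, and divide by 9. Use the highest counts because fibers break, remembering that long arrays may come from few cells. Fiber proportions are not copy proportions.
5. Compare the alternating count with f × 24 and the flanking estimate, using matched passages.
6. Read plasmid ChIP as an average, since moderate acetylation could combine active and silent arrays. Assess the locus through junction-spanning fragments and flanking DNA, and compare any fusion transcripts with total reporter RNA.

This reasoning comes from integrated HPV, and only these checks will show whether it affects her clone. Meanwhile, the entry should say that an alternating array is supported and additional plasmid-only arrays are not excluded.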